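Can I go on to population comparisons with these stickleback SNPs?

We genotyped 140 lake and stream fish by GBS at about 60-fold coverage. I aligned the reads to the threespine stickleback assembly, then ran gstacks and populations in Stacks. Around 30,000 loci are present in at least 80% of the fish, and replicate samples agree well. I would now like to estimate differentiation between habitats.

GBS tags must be matched across individuals before they can be compared. When cstacks does that matching by sequence, it can silently lose deeply covered shared tags. You would then merge sample-labelled consensuses using `ustacks -m 1`, apply a presence cutoff and collapse tags at least 98% identical. Your loci, though, were defined by gstacks from genome positions, so that merge never happened. Carry on with your existing calls. Assign fish to their sampling sites in the population map, keep your presence filter, and run `populations` with `--fstats`.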